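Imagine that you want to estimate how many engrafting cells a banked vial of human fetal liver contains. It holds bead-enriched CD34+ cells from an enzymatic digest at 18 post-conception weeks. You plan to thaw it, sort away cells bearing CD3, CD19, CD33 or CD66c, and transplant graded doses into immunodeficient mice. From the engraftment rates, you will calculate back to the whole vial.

Now, the mice can only report on the cells you give them. Your calculation treats everything in the waste tube as unable to engraft. But CD33 and CD66c are expressed across much of this CD34+ population, so that tube will hold a large part of your starting material.

Are there stem cells in it? Possibly. The rare engrafting cells might carry these antigens, or they might be spared. Calling an antigen myeloid doesn't make the cell committed. You would have to sort those cells and test their function. So your estimate would describe only the negative fraction and could understate the vial.

Anyone determined to exclude with these antibodies should first stain them in separate colors, set boundaries with fetal fluorescence-minus-one controls, and count the live CD34+CD38−CD45RA−CD90+CD49f+ singlets they would lose. That loss must be negligible, hold in a second donor and be backed by recovery from a small trial depletion.

Your question needs no such exclusion. Remove both antibodies from the cocktail, and transplant cells regardless of those two markers.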